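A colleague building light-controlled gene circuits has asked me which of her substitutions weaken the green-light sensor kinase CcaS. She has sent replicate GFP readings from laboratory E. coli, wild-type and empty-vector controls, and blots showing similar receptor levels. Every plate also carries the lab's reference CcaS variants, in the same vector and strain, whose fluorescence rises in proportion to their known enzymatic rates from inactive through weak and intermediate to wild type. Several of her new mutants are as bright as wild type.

Can I take those bright mutants at face value? I couldn't if a little kinase activity were enough to drive the promoter fully. Weak and healthy enzymes would then glow alike, and I would need purified proteins to separate them.

Here the reference variants answer that concern. They share her strain, vector and plates, and their fluorescence follows activity all the way up to wild type. A substantial loss of activity would show up as a dimmer culture, so I can score the GFP data as usual.

I'll normalize fluorescence to cell density, subtract the empty-vector value, and divide by wild type treated the same way. The blots give me no reason to blame dim cultures on missing receptor. I'll use half of wild type as my working cutoff, after confirming that it lies outside the wild-type scatter, and leave open any mutant whose confidence interval straddles it.

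The dim mutants go down as impaired, and the bright ones as having no substantial defect under these conditions. I can send her the table today.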